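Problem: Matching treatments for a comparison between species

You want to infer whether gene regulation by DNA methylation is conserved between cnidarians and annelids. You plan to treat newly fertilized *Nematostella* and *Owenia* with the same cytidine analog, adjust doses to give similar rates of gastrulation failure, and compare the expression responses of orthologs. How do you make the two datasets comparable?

Quantify methylation loss in each species before comparing any genes. These analogs injure early embryos of both animals with little demethylation, so matching defects could make shared damage look like conserved regulation.

Run separate pilots covering several compounds and doses, including GSK-3484862 and zebularine, with solvent controls and developmental scoring. For *Nematostella*, 5 µM GSK-3484862 over the first 25 hours gives a roughly sixfold reduction in normal-looking embryos. It may not transfer to *Owenia*, where zebularine removes only a few percent.

Use shallow enzymatic methyl sequencing with both conversion spike-ins, methylated and unmethylated, on replicate pilot and final batches. Report the control-minus-treated difference and its ratio to control. Size each arm for its own loss, since a weak response after slight demethylation cannot demonstrate evolutionary divergence. Confirm that responding orthologs were methylated in controls, and seek independent evidence.

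Change any treatment that produces no loss, and seek a second method where loss brings defects. Defer the conservation claim until both species show loss whose effects you can separate from toxicity.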